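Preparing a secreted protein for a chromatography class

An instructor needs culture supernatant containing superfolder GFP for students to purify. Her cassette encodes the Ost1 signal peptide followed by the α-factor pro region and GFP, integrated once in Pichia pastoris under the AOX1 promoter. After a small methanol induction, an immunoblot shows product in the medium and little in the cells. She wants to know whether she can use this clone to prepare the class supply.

She can. The concern with this leader arises when superfolder GFP is made in wild-type Saccharomyces cerevisiae. The pro region helps this protein mostly by rescuing posttranslational entry into the endoplasmic reticulum (ER), which is unnecessary behind the cotranslational Ost1 signal. In that species, the hybrid's quicker ER export adds no yield, while more product is lost to the vacuole through the sorting receptor Vps10. A direct Ost1 fusion is therefore preferable there.

Her host, however, is Pichia, where negligible amounts of this GFP appear in the vacuole. Both Ost1 designs generally secrete it better than the complete α-factor leader does, and the hybrid leaves little inside cells. Her blot can be read in the ordinary way, as efficient secretion. Recloning the leader or altering Vps10 would address a loss she has no reason to expect.

Preparation proceeds as usual.

1. Freeze a stock of the verified clone so that each class starts with the same material.
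2. Grow a fresh culture and induce with methanol under the pilot conditions, maintaining good aeration as the volume increases.
3. Immunoblot medium and cells from equivalent amounts of culture, alongside a GFP standard, to establish the titer at this scale.
4. Compare the product's size with that of mature GFP. Removal of the pro region and spacer can be incomplete, so use mass spectrometry if the exact end of the protein matters.
5. Grow enough to cover the class's needs and purification losses, then spin out the cells and keep the supernatant.

The mechanism is established mainly for this one reporter, and reports from different laboratories vary, so the checks in steps 3 and 4 are worth keeping. If next year's class uses another protein, even another fluorescent one, she should compare Ost1 alone, the hybrid and the complete α-factor leader for both yield and processing.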